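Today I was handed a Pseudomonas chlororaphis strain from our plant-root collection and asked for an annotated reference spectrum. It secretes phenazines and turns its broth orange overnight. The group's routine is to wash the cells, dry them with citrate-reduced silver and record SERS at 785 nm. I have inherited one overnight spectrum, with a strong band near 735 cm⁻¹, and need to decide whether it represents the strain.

My first instinct is that if orange broth gave an adenine-like spectrum, washing must remove the pigment at any age. That does not follow. Drying seems to release what cells contain at harvest, which need not track what has built up outside. In P. aeruginosa, pyocyanin can dominate late exponential spectra yet hardly register in deeply coloured stationary cultures. That evidence is thin and concerns another species, so I need my own time course.

I will start at optical density 0.15 and sample early exponential, late exponential and stationary phases. Each harvest gets adjusted to 0.3 and plated, because cell loading can alter the pattern itself. I will wash 1 mL three times in water, add 80 µL of colloid, dry 10 µL drops on foil for 90–180 minutes, and average around the ring.

I need phenazine and nucleobase standards, plus colloid, medium and filtered final-wash blanks. Supernatant from an undried cell–colloid mixture will test whether drying matters. After triplicates on three days, I will choose a reproducible harvest time and label the reference with it.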